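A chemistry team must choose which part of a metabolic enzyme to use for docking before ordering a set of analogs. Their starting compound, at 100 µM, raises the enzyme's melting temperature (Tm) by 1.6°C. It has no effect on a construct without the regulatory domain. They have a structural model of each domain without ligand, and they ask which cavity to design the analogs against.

Such shifts arise from preferential binding to folded protein, with stabilization proportional to the sum of ln(1 + C/Kd) over independent sites at concentration C. One pocket or many feeble surface contacts can give the same sum, and deleting a domain removes either. Docking into the regulatory domain could therefore optimize against a site that does not exist.

To estimate the surface contribution, melt both constructs with 100 µM CHAPS detergent alongside compound, vehicle, and a known ligand, in matched buffer and DMSO. Compare replicate values of Tm(additive) − Tm(vehicle). Matching patterns leave the site unresolved. Detergents can also destabilize, and findings differ between laboratories, so check sign and magnitude on this enzyme.

Since one pocket must fill, next run surface plasmon resonance with twofold dilutions from about 200 µM, if soluble. Fit R = Rmax × C/(Kd + C), requiring a plateau no higher than the immobilized protein response times the compound-to-protein molecular weight ratio. Check stoichiometry by calorimetry.

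Dock into that domain only if saturation, stoichiometry, and truncation agree. Otherwise, postpone the pocket-based order.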